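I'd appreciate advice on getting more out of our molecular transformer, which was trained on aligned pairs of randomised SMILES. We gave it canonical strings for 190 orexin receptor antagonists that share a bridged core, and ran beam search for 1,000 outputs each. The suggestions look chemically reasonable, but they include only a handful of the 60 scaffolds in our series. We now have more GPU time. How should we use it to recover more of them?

Most people would try random SMILES starting from atoms all over each molecule. However, this kind of model appears to keep the start of its input and modify the rest, so strings beginning in outer rings risk spending your budget on changes to the bridged core.

Make that core the opening of every input instead. Find it by substructure matching, shuffle with RDKit's RenumberAtoms, and export with canonical=False. Using _smilesAtomOutputOrder, select one string per antagonist that lists the core first, or completes it soonest if branches intervene. A core root alone does not guarantee this. Expect most of your improvement from this change.

Next, switch to multinomial sampling at temperature 1.2, reject unsalvageable partial strings, and draw several thousand outputs. If your decoder allows it, fix the opening core tokens for a modest extra benefit, without locking any site you want varied.

The supporting evidence is sparse. On a dozen antagonists, compare canonical, random-root, core-first and forced-prefix versions with both decoders at the new budget, looking for more intact cores and more known scaffolds per input.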